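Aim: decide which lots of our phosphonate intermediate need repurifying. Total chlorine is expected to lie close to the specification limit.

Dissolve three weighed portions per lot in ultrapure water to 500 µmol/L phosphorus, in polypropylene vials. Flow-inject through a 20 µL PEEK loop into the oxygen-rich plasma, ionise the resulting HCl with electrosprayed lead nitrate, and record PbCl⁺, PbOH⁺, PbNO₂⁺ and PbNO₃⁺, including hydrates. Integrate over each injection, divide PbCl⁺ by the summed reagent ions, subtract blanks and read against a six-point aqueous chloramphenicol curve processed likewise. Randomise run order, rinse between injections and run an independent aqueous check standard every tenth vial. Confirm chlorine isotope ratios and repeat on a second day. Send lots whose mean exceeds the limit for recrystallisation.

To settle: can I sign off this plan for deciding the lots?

The lots will sit near the limit, so even a small proportional bias could change our decisions. We are comparing chlorine in a phosphonate solution with chlorine in aqueous chloramphenicol, and need both to give the same response.

The different chlorine-bearing molecules are not especially worrying, because the plasma should break them down and deliver HCl from either. Blanks cover background chloride, rinsing and randomisation address carryover and drift, and isotope ratios help exclude overlapping peaks, provided we allow for lead's own isotopes.

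However, only the samples bring 500 µmol/L phosphorus. In an oxygen-rich plasma, we should expect that to yield phosphorus oxyacids, which reach the ionisation region alongside HCl. These can react with the lead reagent ions to form species such as PbH₂PO₄⁺, which we are not recording. They may also consume PbCl⁺ by displacing HCl. The ion chemistry could therefore change precisely while each sample passes through.

Does dividing by the summed reagent ions rescue us? It should help with spray fluctuations that scale every ion together. It only corrects phosphorus competition if PbCl⁺ and that sum fall in proportion, which is not assured, since the ions have different reactivities. If the denominator falls further, we overestimate chlorine and recrystallise good lots. If PbCl⁺ falls further, we pass bad ones. The aqueous check standard contains no phosphonate, so it could read perfectly in either case. A second day would repeat the bias, and isotope ratios would remain correct.

I would sign off with one change, which is to quantify by standard addition. We should spike portions of each lot with chloramphenicol at several levels, holding phosphorus at 500 µmol/L and staying within the linear range, then use the blank-corrected intercept for the decision. That measures chlorine response under the sample's own conditions. I am confident the present controls cannot exclude this risk, although its size and direction remain uncertain.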